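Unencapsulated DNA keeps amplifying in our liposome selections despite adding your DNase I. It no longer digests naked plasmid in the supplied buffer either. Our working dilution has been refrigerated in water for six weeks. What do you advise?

Your working dilution has most likely lost activity. Dilute DNase I is unstable in water, without calcium or glycerol to protect it, and failure on naked plasmid points away from the liposomes as the cause.

1. Discard the dilution and make a fresh one in reaction buffer just before use. Keep the concentrated stock at −20 °C in its storage buffer, and avoid vortexing.
2. Test about 1 unit on 1 µg of plasmid for 15 to 30 minutes at 37 °C, alongside a no-enzyme control. The plasmid bands should disappear on a gel. If they remain, try fresh buffer, then replace the enzyme if that also fails.
3. Check digestion under selection conditions by adding template outside empty liposomes and comparing treated and untreated samples by qPCR. Start with about 0.1 unit/µL for 30 minutes, with at least 2.5 mM free magnesium and 0.5 mM calcium, keeping the solution osmotically matched. If DNA survives only here, wash the liposomes and increase the enzyme or time, since high salt and membrane binding can slow digestion.
4. Before lysing the liposomes, add EDTA in excess of the divalent ions and heat at 75 °C for 10 minutes, so the fresh enzyme doesn't destroy the DNA you want.

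Recent selections may have carried unselected DNA forward, so restart from the last pool with a clean DNase control if you can.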